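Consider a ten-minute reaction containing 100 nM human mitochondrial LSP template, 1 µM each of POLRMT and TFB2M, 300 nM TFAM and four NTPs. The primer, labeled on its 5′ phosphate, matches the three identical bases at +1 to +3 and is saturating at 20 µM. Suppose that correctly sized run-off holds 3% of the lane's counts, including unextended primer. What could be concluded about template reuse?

Model answer: The assay detects only primed chains, so it is fair to ask whether the primer limits the count. A short primer that is misextended or seldom used makes transcription seem feebler than it is. At LSP, that concern applies to the dinucleotide, which slips or reaches a dead end, and to the inefficient +2 to +4 trimer.

This reaction uses neither. The 5′-phosphorylated +1 to +3 trimer looks prone to slipping, but is known to extend efficiently and specifically under these conditions, so the ordinary calculation stands. Run-off is 20 µM × 0.03, or 600 nM, with primer remaining in large excess. That is six transcripts per template, which is normal for activated LSP and shows that templates are transcribed repeatedly.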